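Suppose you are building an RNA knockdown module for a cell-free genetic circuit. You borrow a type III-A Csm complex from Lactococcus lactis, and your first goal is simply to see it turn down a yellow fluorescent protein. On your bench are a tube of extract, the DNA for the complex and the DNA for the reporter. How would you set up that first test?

Put all the DNA in together and start reading. Many of you wanted to make the complex first. That helps Cascade, yet it can make perfectly good Csm look useless, and we don't know why. Next, aim several guides near the front of the transcript, because a working complex may show nothing farther along. Subtract the extract's background and divide by your nontargeting control. The evidence behind this advice is sparse, so once a guide works, you can try both timings, each with its own control. But begin with everything together.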